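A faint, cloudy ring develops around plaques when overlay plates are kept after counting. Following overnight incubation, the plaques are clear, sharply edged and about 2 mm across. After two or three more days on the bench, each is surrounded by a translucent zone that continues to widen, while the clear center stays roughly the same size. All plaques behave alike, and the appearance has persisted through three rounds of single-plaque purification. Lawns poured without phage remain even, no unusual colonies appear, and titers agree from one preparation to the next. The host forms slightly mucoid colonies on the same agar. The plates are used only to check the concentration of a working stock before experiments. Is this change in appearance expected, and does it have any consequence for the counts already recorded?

Yes, this is expected for many phages, and your recorded counts stand. A translucent halo that widens around a clear center of constant size is the classic sign of a polysaccharide depolymerase, which fits well with a slightly mucoid host.

The clear plaque stops growing as the lawn reaches stationary phase and no longer supports efficient phage multiplication. The enzyme, often a tailspike protein present both on particles and in free form, keeps diffusing outward and stripping capsule or slime from the surrounding cells. Those cells generally remain alive, so the lawn becomes more transparent without clearing. The uniform appearance through three purifications, even control lawns and consistent titers all point to a stable property of a single phage.

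Each clear center still represents one plaque-forming unit, whatever the size of its halo. Continue counting after overnight incubation, since merging halos can make older plates harder to read. If counting has to wait, photograph the plates or refrigerate them to slow the spread.

No further purification or testing is needed for checking a working stock. It is worth adding a photograph and a note about the halo to the stock record, as it makes a handy identity check for future preparations.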